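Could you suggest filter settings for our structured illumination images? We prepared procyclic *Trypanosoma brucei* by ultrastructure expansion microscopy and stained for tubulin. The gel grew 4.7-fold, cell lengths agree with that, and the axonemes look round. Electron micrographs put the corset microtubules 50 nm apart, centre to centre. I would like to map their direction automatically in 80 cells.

Measure the stripe period before choosing the filter. Multiplication gives 235 nm, but expect about 300 nm, an apparent sixfold expansion, whichever microscope you use. Structures in one cell can expand differently, so your lengths and axonemes cannot calibrate the corset.

Fourier-transform about ten flat patches, projecting only the corset layer. Search perpendicular to the stripes from 190 to 470 nm, with period equal to 1/frequency. Check that the dominant band alone recreates the stripes and that removing it largely erases them. Then centre your filter on the measured mean, allowing roughly 240–380 nm.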